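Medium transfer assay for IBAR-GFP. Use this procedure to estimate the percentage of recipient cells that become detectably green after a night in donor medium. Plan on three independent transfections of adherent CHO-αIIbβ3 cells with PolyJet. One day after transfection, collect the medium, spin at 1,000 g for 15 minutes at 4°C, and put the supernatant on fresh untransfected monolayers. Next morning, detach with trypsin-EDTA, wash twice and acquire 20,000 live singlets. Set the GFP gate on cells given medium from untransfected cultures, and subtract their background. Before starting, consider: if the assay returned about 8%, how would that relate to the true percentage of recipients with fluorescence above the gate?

Flow cytometry scores cells individually, so the result is the fraction of live singlets brighter than a gate set on control recipients. Trypsin and washing remove most loosely attached material, and free vesicles and debris fall outside the cell scatter gate.

The cytometer cannot distinguish a green recipient from a stray green donor, so consider whether donors could come across in the medium. An 8% result is about 1,600 of 20,000 events. To explain it, donors would have to make up roughly one in twelve harvested cells, meaning tens of thousands in a monolayer of several hundred thousand. Adherent CHO cultures shed relatively few live cells, and these pellet readily at 300 g for 5 minutes. After 1,000 g for 15 minutes, supernatant drawn off without disturbing the pellet will contain far too few to matter, even allowing for a division overnight.

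Take the result at face value: about 8% of recipients have fluorescence above the gate. Counting error is roughly 0.2 percentage points per sample. Report the mean and spread of the three transfections.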